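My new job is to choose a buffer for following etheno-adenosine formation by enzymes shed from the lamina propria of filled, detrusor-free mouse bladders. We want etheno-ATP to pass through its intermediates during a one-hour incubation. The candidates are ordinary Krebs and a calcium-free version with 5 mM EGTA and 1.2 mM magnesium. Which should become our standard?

It is tempting to pick whichever empties the ATP peak sooner. But in this mixture the EGTA version makes ATP go faster while ADP goes more slowly and piles up. Looking at AMP wouldn't warn me, because it still forms from ATP much as usual, even though supplied ADP gives none that can be detected.

So I need to challenge the ADP step directly, especially as other groups' results don't all agree. I'll harvest three pools in ordinary Krebs, keeping release the same throughout. Each pool will provide four concentrates, two washed twice into each candidate at pH 7.4. One of each pair gets 2 µM etheno-ATP and its partner gets 2 µM etheno-ADP. I'll read all the peaks, including adenosine, after 0, 10 and 60 minutes at 37°C. A control that leaves ADP almost untouched means I need more concentrated enzyme before deciding.

If ADP stalls in the EGTA version, I'll keep ordinary Krebs as our standard.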